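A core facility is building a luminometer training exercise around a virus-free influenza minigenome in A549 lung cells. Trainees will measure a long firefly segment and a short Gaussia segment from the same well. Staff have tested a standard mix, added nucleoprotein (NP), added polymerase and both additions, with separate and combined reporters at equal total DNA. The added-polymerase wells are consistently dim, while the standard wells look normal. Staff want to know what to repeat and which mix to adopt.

**Should the dim wells be discarded as failed transfections?**

Dimness alone is no reason to discard them. More polymerase without more NP can lower expression, especially from the longer segment. Judge technical success by baseline wells, replicate agreement and, ideally, a polymerase-independent control. Gaussia is itself a competitor and cannot be that control.

**Would better balance make those wells suitable?**

It would not be enough. With F for firefly and G for Gaussia, balance is R = (F together / G together) / (F alone / G alone). A falling F alone can raise R even as the combined wells fade. Inspect all four readings, and distrust R when firefly approaches background.

**How should staff choose the mix?**

They should divide raw firefly in each set of combined wells by its standard-mix value and look for a reproducible increase. Polymerase and NP raised in proportion are the likeliest choice, even if NP alone was ineffective. That expectation has little support across cell types, so their own A549 replicates must confirm it.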